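Gel filtration is meant to show whether two proteins travel together. If opposite charges hold them, however, even modest salt weakens the attraction while the column dilutes and separates them, and true partners emerge apart.

Spinning down yeast stress granules should likewise reveal their contents. Yet a protein that forms foci under mild heat can miss the pellet while standard markers remain, probably because it lets go during lysis.

Both procedures can undo a weak attachment that the experiment needs.

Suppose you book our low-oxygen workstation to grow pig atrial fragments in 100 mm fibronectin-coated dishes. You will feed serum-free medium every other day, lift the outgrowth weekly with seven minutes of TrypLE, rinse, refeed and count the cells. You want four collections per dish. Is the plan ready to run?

Not quite, because a separating treatment reaches something that must stay put, and loosely held material goes first. TrypLE corresponds to the column or lysis, and the coating to the lost partner. Later counts could fall, making productive tissue look spent.

In serum-free human heart explants, one brief harvest can leave the dish poorly adhesive, probably by stripping fibronectin. Unlike those partners, it can simply be replaced. After each collection, rinse, apply 10 µg/mL fibronectin in saline for 30 minutes, then refeed. The evidence is thin and pig tissue needs its own test, so first compare second harvests from recoated and merely refed dishes.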